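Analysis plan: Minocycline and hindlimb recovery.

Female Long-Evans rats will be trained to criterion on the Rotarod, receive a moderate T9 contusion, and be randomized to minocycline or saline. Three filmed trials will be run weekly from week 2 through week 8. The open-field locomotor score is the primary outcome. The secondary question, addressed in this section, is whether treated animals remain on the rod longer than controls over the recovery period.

Trained rats may refuse the rod, and counting this as inability adds variance and dilutes differences. Before entering latency, a blinded operator will therefore record whether the rat attempted, defined as forepaw grasping with effort to remain on. Session means will include all attempts, with inability scored 0 s. Non-attempts persisting through two rested retries will be coded as refusals, with latency missing. We will report refusals by group and week and, because they may reflect impairment, repeat the analysis scoring them zero. A second blinded rater will check this unvalidated criterion on video.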